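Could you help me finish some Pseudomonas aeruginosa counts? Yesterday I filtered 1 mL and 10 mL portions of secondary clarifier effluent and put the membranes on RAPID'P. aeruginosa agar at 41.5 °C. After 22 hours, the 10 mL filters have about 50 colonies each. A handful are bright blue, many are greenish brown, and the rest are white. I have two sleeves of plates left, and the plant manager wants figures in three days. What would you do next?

Use your spare plates for confirmation. Mark every blue, green or brown colony, especially noting the greenish-brown ones: most genuine effluent colonies show some brown, and your bright blue ones are probably other bacteria. Streak each onto the bare agar, eight per plate at most, and repeat yesterday's incubation. Around a quarter should fail, because membranes support some organisms that the medium alone does not, but you will lose very little P. aeruginosa. For each filter, count the streaks that regrow blue, green or brown, then multiply by ten to report per 100 mL.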